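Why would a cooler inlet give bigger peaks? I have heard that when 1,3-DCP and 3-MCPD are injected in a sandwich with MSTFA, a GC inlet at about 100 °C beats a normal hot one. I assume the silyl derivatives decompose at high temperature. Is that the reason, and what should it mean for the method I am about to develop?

The response is indeed higher near 100 °C than at 200–250 °C in a constant-temperature inlet, but the cause isn't settled. The likely explanation is that MSTFA escapes a hot liner before it finishes reacting. Breakdown, as you suggest, and vapor overload are also possible.

Labs don't all get the same result, so test your own inlet. Inject a standard as a sandwich, three times each at 100, 150 and 250 °C. For a reference, heat 20 µL of standard with 20 µL of MSTFA in a sealed, unpierced vial at 70 °C for 60 minutes. Inject 2 µL of this alone at the same temperatures, matching the analyte amount in a sandwich containing 1 µL of standard. Look at raw areas, because internal standard ratios mask losses.

If cooling helps only the sandwich, adopt its best temperature. If it helps the reference too, incomplete reaction isn't the whole story, so use the cooler setting and examine your liner and injection volume. If the hot inlet is at least as good, stay with it.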